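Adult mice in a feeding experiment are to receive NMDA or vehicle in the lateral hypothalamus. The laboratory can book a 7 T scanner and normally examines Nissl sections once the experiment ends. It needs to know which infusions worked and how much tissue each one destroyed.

NMDA rapidly causes oedema, which brightens T2 images, whereas vehicle barely does. Brightness therefore marks success. In rats at 7 T, it is most extensive at one hour, so scan then and flag weak signals. Oedema also reaches neurons that survive, covering roughly five times the eventual lesion.

Glia then replace dead neurons and take up cresyl violet, so low-power tracing finds about half the damage, and less months later. Hence use neuron-specific NeuN: volume equals summed neuron-free area times sampled section spacing.

Findings differ between laboratories, so verify timing and cutoff against histology in pilot mice.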